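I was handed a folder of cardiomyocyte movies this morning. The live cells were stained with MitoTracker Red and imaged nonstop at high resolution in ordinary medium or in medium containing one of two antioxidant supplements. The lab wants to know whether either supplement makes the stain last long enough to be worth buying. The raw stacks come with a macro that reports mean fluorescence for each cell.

What would that macro count? It includes everything inside the cell boundary, even dye that has left damaged mitochondria and lit up the endoplasmic reticulum. If a supplement slows bleaching but allows leakage, I could recommend it on the strength of misplaced fluorescence. Subtracting empty-field background would not help, because the stray dye is inside the cell.

I'll keep the macro's output and add a mitochondrial measurement. I need a fresh Otsu mask from a gently smoothed copy of each frame, applied to the original pixels. Then I'll subtract background, normalize to the first frame, and compare media by when a fifth of the signal has gone. Any early brightening will make me suspect redistribution.

Mitochondria are tightly packed in these cells, so I can't assume the masks work. I'll look through them, cut the curves where they fail, and nudge the threshold to see whether my recommendation changes.

I also want separate columns for signal outside mitochondria relative to inside, and for mitochondrial width. Those will tell me whether longer-lasting fluorescence comes with cleaner staining and less swelling.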